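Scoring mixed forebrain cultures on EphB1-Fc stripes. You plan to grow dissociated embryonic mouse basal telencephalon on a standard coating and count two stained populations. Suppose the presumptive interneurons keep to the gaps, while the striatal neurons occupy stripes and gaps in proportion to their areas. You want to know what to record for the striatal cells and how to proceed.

Do not record them as unresponsive. Striatal neurons detect the standard coating without sorting on it, and they accumulate on a higher one. Interneuron avoidance does not validate the dose for both types.

Repeat with 10 µg/mL EphB1-Fc plus 30 µg/mL clustering antibody beside 50 µg/mL plus 80 µg/mL. Include an Fc-only control for each, matched in molarity and antibody, and keep area-corrected counts separate by population. If controls shift too, suspect a coating artefact. If only the higher EphB1-Fc coating gathers striatal cells, use it, and report accumulation without claiming that they stop.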